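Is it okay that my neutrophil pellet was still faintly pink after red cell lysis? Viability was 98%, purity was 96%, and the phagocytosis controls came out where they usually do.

Yes, that's fine. A faint pink tint just means a few residual red cells, and with 98% viability, 96% purity and normal controls, you can go ahead and use the data.

I wouldn't add another lysis round, since extra handling can activate neutrophils and costs you cells. Just exclude red cells when counting and gate them out by scatter or a neutrophil marker such as CD66b for human cells or Ly6G for mouse. If a future pellet is distinctly red, one more brief lysis followed by a prompt wash should clear it.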